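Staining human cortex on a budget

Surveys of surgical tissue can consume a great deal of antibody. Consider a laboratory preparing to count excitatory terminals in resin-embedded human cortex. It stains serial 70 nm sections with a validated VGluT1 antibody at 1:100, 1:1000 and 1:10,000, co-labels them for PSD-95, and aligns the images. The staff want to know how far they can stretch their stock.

One might expect an overdiluted stain to reveal itself by dissolving into background. With normalized, size-filtered detection, however, synaptic and nonsynaptic puncta tend to disappear together. A hundredfold dilution can leave the synaptic proportion intact while only a half to an eighth as many synapses are detected.

The deciding quantity is therefore synapse density. To obtain it, standardize each channel by its own image mean and standard deviation, then apply the standard normal cumulative distribution. Multiply these probabilities across 0.2 × 0.2 µm, requiring signal in two successive sections. Combine the channels within 0.6 µm, since these markers face each other across the cleft. Threshold initially at 0.9, confirm by eye, and use one cutoff throughout. Divide detections by tissue volume.

The laboratory should dilute only while density holds, unless the proportion of VGluT1 puncta at synapses improves substantially. That proportion serves mainly to compare rival antibodies. Some antibodies tolerate tenfold dilution without loss, so savings are possible. These expectations come from sparse mouse data and should be checked by plotting both quantities for human tissue.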